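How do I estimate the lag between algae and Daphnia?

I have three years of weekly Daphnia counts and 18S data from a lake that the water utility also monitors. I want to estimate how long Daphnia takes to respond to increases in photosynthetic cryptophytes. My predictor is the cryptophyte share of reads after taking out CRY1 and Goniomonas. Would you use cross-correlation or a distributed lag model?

Replace the predictor before choosing a model. A lag depends on when the algae peak, and your series may peak when few are present. Cryptophytes lacking chloroplasts can be plentiful outside the two groups you took out, and their reads apparently end up under names such as Cryptomonas. An early pulse of them would make Daphnia seem slow to respond.

Ask the utility for phytoplankton counts or archived Lugol's samples. Using only chloroplast-bearing cryptophytes, compute biovolume for every date and depth as Σ(cells per milliliter × mean cell volume). See whether its peaks agree with pigment records, then fit your lag model to it, allowing for season and autocorrelation. Multiplying the reads by a constant cannot help, because it leaves every peak on the same date.

If no cells or counts exist, you can report only a lag behind the relative 18S abundance of plastidic and aplastidic cryptophytes together.

Support for this concern is still narrow. To test it locally, score probe-labeled cryptophytes for plastids over a season, counting CRY1 separately.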